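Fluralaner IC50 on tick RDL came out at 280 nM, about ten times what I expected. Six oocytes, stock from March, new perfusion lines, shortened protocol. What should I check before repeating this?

Check the shortened protocol first. Fluralaner block develops slowly, so reading it before equilibrium can inflate the IC50 considerably. My suspects, in order, are these:

1. The exposure was too short. See whether responses were still falling at the end of each concentration. Preincubate for about 5 minutes, then repeat GABA pulses with drug present throughout until they plateau.
2. The new lines are taking up compound. Fluralaner is very lipophilic, so replace silicone or PVC with short PTFE lines, use glass reservoirs and prime with each solution.
3. The stock has lost strength. Wet DMSO and repeated thawing encourage precipitation. Make a fresh stock, dilute serially in DMSO and add to saline just before use, at 0.1% DMSO.
4. The GABA challenge differs from your reference. Recheck the EC50 and match the conditions behind your expected value.

Before running another curve, apply 30 nM from the March stock to two or three oocytes with the longer exposure. Roughly half block means timing was the problem. If block stays weak, pipette the same solution directly into the bath to test the lines, then try fresh stock. Use a new oocyte each time, because washout is poor.

If none of that restores potency, verify the construct and test a new lot of compound alongside a receptor of known sensitivity.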